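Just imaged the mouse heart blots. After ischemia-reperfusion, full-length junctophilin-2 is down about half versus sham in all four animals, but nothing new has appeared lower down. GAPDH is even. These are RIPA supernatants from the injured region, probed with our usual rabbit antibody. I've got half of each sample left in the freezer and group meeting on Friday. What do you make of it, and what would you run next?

My best bet is proteolysis, with fragments that your antibody misses or that are quickly degraded. Even fragments that retain the whole epitope can blot far more weakly than the intact protein. Junctophilin-2 is a known calpain substrate, although band loss alone doesn't establish cleavage. It could also have moved into the RIPA pellet, or reflect general myocyte loss in the injured region.

Before Friday, I would do the following:

1. Look up the epitope and borrow antibodies against other regions, ideally covering both ends and the middle. Run 30 to 40 µg on a gradient gel, transfer to a 0.2 µm membrane and image it uncut, including a long exposure.

2. Probe for alpha-II spectrin, using your existing membrane if possible. Increased 145 and 150 kDa products would support calpain activation.

3. Normalise to total protein and check calsequestrin for myocyte content, since GAPDH is easily saturated.

4. If you kept the pellets or any tissue, extract in 2 to 4% SDS. Recovering the missing protein would indicate a solubility shift.

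Thaw the samples once, on ice, adding 5 mM EGTA and a calpain inhibitor, and aliquot them.

For the meeting, plot all four animals and say that RIPA-soluble full-length junctophilin-2 falls by about half. If no fragment turns up, cleavage remains possible. To learn which fragments your antibodies can see, digest purified junctophilin-2 with calpain, confirm the products by Coomassie, and blot dilutions spiked into already denatured sham lysate. The next test in hearts is whether calpain inhibition during ischemia-reperfusion prevents the loss.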